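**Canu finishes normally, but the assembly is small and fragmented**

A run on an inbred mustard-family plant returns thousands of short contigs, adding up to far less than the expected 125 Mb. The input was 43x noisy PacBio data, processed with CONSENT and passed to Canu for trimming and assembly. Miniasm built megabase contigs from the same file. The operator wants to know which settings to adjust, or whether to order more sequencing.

**Likely cause.** CONSENT took the place of Canu's correction stage. This combination can leave NGA50 in the tens of kilobases and only about two-thirds of the genome assembled. The long miniasm contigs argue against a shortage of data.

**Remedy.** Rerun Canu from the uncorrected reads, with every stage enabled, before changing settings or buying coverage. Relaxing the overlap or trimming thresholds is an untested fix.

**Verification.** The diagnosis has limited support from real datasets, so confirm that the rerun recovers the missing sequence.

1. Add up all contigs, and separately those longer than 50 kb. Both sums should be close to 125 Mb. The second exposes a collapse more clearly.
2. Compare NGA50, misassemblies and base accuracy with miniasm, which may still be better.
3. Include a polished miniasm assembly of uncorrected reads, because correction can shorten that assembler's contigs too.

**Prevention.** Make raw reads the default Canu input. Validate pipeline changes on full-sized real data, since a small or simulated test genome may show little damage.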